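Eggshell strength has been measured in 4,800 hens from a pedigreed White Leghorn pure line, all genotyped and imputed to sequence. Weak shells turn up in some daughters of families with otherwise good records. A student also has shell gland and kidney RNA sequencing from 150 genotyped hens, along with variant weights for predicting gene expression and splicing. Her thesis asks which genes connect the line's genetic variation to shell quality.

Question 1. What could a standard additive analysis overlook?

It could miss alleles that weaken shells only in homozygotes. At a frequency of one quarter, such an allele theoretically loses about 60% of its chi-square signal, and the gene tests suffer accordingly.

Question 2. Her weights assume allele dosage. Must her GWAS do the same?

No. Splicing can respond to every copy of a haplotype although shells fail only with two. She should run mixed models coded 1/0/0 and 0/0/1 beside the additive one, save each variant's better recessive result, and invert the sign of 1/0/0 effects. For loci with stronger recessive peaks, she should supply those statistics, significant or not, to S-PrediXcan and coloc.abf, testing expression and splicing with her existing weights.

Question 3. What limits should the thesis state?

Taking the better coding exaggerates significance, and this approximation has had little validation. She must examine inflation outside peaks and insist on PP.H4 above 0.8. Scarce homozygotes or additive loci leave nothing to gain, and failure to colocalize in one tissue does not rule a gene out.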